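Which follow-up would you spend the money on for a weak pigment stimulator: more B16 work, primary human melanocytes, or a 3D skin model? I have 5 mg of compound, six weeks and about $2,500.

I'd spend it on primary human melanocytes. More B16 work would mostly sharpen a result in a mouse tumour line, while a 3D study would swallow the budget in one attempt, with little chance of resolving a weak effect.

Order one vial of moderately pigmented neonatal cells with the recommended medium now, allowing roughly $1,200 to $1,600. Expand for two to three weeks, freeze some, and run three overlapping experiments in 12-well plates. Test three or four non-toxic concentrations around your B16 active dose for six days, redosing every two days, alongside vehicle and 10 to 20 µM forskolin. Dissolve pellets in 1 M NaOH at 80°C, read at 405 nm and normalise to cell number.

Check the supplement first, because cholera toxin, IBMX or phorbol ester can raise the baseline and hide a weak stimulator. Pilot reduced supplementation while the cells expand. If you have αMSH, also try one B16 plate with and without a dose that does nothing alone (about 0.2 nM), in case your compound mainly amplifies this keratinocyte signal, which monocultures lack. Aliquot the compound in DMSO and keep 2 mg back. At a molecular weight of 400, 1 mg makes 250 mL at 10 µM.

Put any remaining money towards a second donor. More B16 is the better choice only if the effect hasn't repeated in three independent runs, and 3D makes sense once you have activity in human cells and need to show topical delivery.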